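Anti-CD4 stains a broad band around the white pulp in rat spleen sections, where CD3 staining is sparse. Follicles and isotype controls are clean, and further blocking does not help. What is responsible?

That band is the marginal zone, which is broad in rats, and the staining is most likely on its B cells. Unlike in mice, most of them carry CD4, while follicular B cells stay unstained. Macrophages also express CD4 in rats, but lie mainly in the red pulp, and here should look scattered, branched or confined to a thin rim rather than forming a sheet of round cells.

Co-stain CD4 with IgM or HIS57, and with CD169 for macrophages. Because membranes overlap in sections, confirm by flow on IgM-high, IgD-low singlets lacking CD3, CD11b/c and OX-62.

If you need more assurance, repeat with a clone against another epitope, such as OX-35 if you used W3/25. Expect agreement, while disagreement would suggest cross-reactivity. Whether these B cells make the CD4 themselves is uncertain, and you could check for Cd4 RNA in sorted cells. More blocking won't help, so identify helper T cells by CD3 and CD4 together.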